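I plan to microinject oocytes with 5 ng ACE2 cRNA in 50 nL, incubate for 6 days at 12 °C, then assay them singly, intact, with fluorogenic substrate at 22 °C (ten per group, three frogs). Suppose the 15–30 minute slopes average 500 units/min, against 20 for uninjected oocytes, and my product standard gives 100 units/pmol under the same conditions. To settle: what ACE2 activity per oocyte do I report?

The ACE2 catalytic domain faces the bath, so intact oocytes report enzyme at the cell surface. Subtracting the uninjected slope removes endogenous cleavage and spontaneous substrate breakdown, leaving 500 − 20 = 480 units/min.

The controls were never punctured, so could injection damage account for some of that difference? A 50 nL injection is routine, and the wound seals within minutes to hours, whereas the assay comes six days later. Oocytes that fail to seal usually deteriorate visibly well before then. Any fluorescent material that did escape would mainly shift the starting level, which does not enter a slope. To matter, damage would have to keep generating signal at many times the entire background rate, which is implausible in healthy, intact oocytes. The subtraction stands.

The standard was read under the same conditions, so it converts directly: 480 units/min ÷ 100 units/pmol = 4.8 pmol/min. Each assay contains one oocyte, so no further division is needed.

I will report a mean surface ACE2 activity of **4.8 pmol product per minute per oocyte at 22 °C**.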